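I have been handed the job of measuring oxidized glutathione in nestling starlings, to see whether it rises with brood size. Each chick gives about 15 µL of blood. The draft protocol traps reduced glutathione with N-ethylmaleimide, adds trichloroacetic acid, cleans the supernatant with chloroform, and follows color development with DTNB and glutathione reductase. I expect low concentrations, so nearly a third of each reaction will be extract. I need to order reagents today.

With that much extract, my enzyme will meet whatever solvent stays in the water. Chloroform would probably cost me over half the rate, dichloromethane about half, and ethyl acetate most of it. Matching the standards would fix the bias without recovering signal. I'll order 1-octanol, which should keep about 95%. To clear the N-ethylmaleimide, I'll extract three times with five volumes, discarding the top layer each time and skipping evaporation. Standards get identical handling. I can't assume this transfers to starlings, so I'll check precision and spike recovery first.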